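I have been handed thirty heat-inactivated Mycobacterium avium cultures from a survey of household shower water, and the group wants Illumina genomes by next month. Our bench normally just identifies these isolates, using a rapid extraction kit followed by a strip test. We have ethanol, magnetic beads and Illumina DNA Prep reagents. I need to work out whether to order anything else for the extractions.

Our kit is GenoLyse, and my instinct says alkali will leave nothing double-stranded to tagment. But purified tuberculosis extracts can sequence comparably to CTAB ones, so I should test before replacing it. That evidence is thin, and my species differs.

I will lyse a few cultures, precipitate 190 µL of cleared lysate with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol, then wash, redissolve and bead-clean. Yield can mislead, as it does with Xpert buffer, so I will screen with a 600 bp mycobacterial PCR and let library quality, mapping and depth decide.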